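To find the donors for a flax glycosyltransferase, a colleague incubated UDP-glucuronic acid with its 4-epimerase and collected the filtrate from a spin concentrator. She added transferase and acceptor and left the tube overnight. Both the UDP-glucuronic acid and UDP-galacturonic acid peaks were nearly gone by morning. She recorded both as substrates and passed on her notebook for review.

The result supports one donor at best until the products are known. Epimerase can slip through a concentrator and refill the true donor from its isomer, emptying both peaks. She should add fresh UDP-glucuronic acid to filtrate without transferase and look for epimerisation overnight. If it occurs, she should remove the activity by different means and test again. She should then repeat the assay with inactive filtrate or individually purified donors and identify the sugar transferred. Each donor counts only if its own product forms while the two cannot interconvert.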